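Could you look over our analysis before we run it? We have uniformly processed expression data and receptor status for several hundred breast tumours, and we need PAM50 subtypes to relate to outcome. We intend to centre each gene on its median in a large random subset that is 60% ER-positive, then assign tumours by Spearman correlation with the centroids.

Many breast tumours correlate almost equally well with two centroids, so tiny shifts in centring change their subtype. Even with large, ER-matched subsets, expect about 5% of calls to differ between draws. A second pass should bring that near 1%.

1. Confirm that your cohort has a representative mix of hormone receptor and HER2 status and lacks no major subtype.
2. Run your intended analysis to obtain preliminary labels.
3. Calculate each gene's mean log2 expression per subtype, using every tumour in the cohort.
4. Set the gene's reference to the sum of those means divided by the number of subtypes included. Leave out Normal-like if it is scarce. Do not weight by group size, which would let the commonest subtype dominate.
5. Subtract this reference from the original log2 data and call subtypes again.

Repeat the whole procedure from about ten starting subsets and measure pairwise agreement. Mark tumours that still move or have two close top correlations. The gain is in reproducibility, and evidence that it also improves outcome prediction is limited and retrospective.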